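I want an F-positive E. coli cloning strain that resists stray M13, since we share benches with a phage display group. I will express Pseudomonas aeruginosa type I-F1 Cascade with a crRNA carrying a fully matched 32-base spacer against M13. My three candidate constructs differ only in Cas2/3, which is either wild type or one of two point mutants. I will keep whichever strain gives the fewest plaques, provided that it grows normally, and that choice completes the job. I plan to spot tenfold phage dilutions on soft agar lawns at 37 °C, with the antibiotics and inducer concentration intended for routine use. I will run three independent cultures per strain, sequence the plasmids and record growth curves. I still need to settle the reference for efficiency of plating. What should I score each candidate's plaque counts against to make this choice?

All three candidates will be challenged with the same phage stock, so their titres will all be divided by the same reference titre. Whichever common reference I pick, it cannot change their order. Its job is to show that the phage plaques well under my conditions and to tell me roughly how much protection I have gained.

I could build a non-targeting crRNA version of each construct. That would separate spacer-directed interference from side effects of expressing each Cas2/3 variant, which would matter if I were making a claim about the mutations. But I am only choosing a strain, and resistance is useful to me whichever way it arises. Sickness masquerading as resistance should show in the growth curves, sequencing covers construct errors, and three independent cultures should expose a one-off oddity. Since I am testing at the routine inducer concentration, I also expect the ranking to carry over to everyday use. Three extra control strains would not alter my choice.

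The one kind of resistance I cannot accept is loss of F, because M13 needs the pilus to enter and I need an F-positive strain. Cells without F would grow perfectly well and give no plaques, and no choice of denominator would reveal that. Unless my routine antibiotics already select for F, I will confirm that the winner still carries its F marker.

The plain parent would not grow on the antibiotics that select my constructs, whereas the parent carrying empty vector can share the same agar, inducer and dilution series. I am confident that this is all the reference needs to do. I will score every candidate against the F-positive parent with the corresponding empty vector, plated alongside on the same day, and keep the normally growing strain with the lowest efficiency of plating.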